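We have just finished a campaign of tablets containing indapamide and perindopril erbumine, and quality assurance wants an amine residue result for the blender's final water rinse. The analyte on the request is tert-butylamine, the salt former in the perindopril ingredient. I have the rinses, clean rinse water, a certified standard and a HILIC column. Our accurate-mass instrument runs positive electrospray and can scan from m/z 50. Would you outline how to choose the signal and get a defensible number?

You can follow tert-butylamine as [M+H]⁺ at m/z 74.0964 in the conventional way.

An amine request involving indapamide does deserve a second look. The drug's impurity C is an easily oxidised N-aminoindoline, and it can give most of its signal two hydrogens below the expected mass. Your request names a simple alkylamine, though. It has no nitrogen-nitrogen bond, no ring that could become aromatic and no hydrogen on the carbon next to nitrogen. With no easy oxidation route, it needs no dehydrogenated target ion.

First, calibrate the instrument over the low mass range and select settings that transmit small ions. A tune intended for intact drugs may pass very little at m/z 74, so this is likely to matter most for sensitivity.

Second, acidify the rinses and standards with formic acid and keep the vials capped, because the free base is volatile. Dilute all of them equally with acetonitrile to suit the starting HILIC conditions.

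Third, acquire a full scan of the standard with gentle source settings and low collision energy, since this ion fragments easily. Check that the peak elutes clear of the solvent front.

Fourth, draw the chromatogram at 74.0964, beginning with a tolerance of ±0.003 Da. Require the standard's retention time, because isomers such as diethylamine have the same exact mass.

Fifth, make a calibration series in clean rinse water that spans your acceptance limit. Spike a portion of a real rinse as well, to see whether detergent or excipients suppress the response.

Sixth, measure the samples between blanks and check standards. Correct each concentration for dilution and multiply by the total rinse volume to obtain the mass recovered, then apply your validated rinse recovery factor.

Compare that amount with the permitted residue. Provided the low spike is visible, a blank trace supports a result below the detection limit.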